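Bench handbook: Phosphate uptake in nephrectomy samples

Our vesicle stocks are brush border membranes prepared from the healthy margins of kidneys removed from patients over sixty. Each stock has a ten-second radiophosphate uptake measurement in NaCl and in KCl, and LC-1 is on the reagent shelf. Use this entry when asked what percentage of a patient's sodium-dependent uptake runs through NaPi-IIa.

The counts come from several transporters working at once. LC-1, despite its published NaPi-IIa label, stops all three SLC34 members and overstates the human share by about 20–40 percentage points.

1. Measure NaCl-minus-KCl uptake with vehicle (V) to establish the total.
2. Measure it with BAY-767 (S). Because this inhibitor is selective, NaPi-IIa's percentage is 100 × (V − S)/V.
3. Measure it alongside with LC-1 (P) to divide the rest into NaPi-IIb/c, 100 × (S − P)/V, and non-SLC34 transport, 100 × P/V.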